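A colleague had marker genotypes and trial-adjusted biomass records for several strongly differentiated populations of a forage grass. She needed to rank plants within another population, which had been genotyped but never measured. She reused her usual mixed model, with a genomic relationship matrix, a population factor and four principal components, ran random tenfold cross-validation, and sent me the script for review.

I recommended keeping only the intercept as a fixed effect and ranking on predicted genetic values. When the target population is absent from training, a population factor usually weakens even the ranking within it, and fixed principal components occasionally damage it badly. Her random folds would hide this because every population stays in training. Since findings differ among laboratories, I asked her to omit each population in turn and correlate predictions with phenotypes within it, comparing average and worst losses across models. She should restore either term only for consistent gains.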